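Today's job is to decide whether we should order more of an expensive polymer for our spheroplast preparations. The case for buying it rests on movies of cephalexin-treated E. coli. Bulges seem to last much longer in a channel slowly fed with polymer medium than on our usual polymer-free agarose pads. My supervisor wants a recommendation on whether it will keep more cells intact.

I cannot recommend buying yet. Gentle flow alone can shear bulges free, and those stop growing and persist regardless of the parent cell's fate. I need a polymer-free run with identical channel, flow, drug and medium switch. In both arms, I will score gaps or independent motion as detachment, an outcome competing with rupture, and follow the cell bodies separately. I will report detached fractions and lifetimes with and without those bulges. How much delay detachment explains is unsettled, so the order depends on outperforming our own perfused control.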